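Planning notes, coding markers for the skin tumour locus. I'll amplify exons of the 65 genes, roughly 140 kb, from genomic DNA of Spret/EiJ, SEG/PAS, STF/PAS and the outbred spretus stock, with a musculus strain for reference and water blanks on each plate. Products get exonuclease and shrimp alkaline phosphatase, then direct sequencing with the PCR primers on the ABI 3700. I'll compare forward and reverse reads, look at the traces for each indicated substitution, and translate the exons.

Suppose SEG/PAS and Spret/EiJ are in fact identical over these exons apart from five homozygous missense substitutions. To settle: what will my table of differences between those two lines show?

Both lines are inbred, and a homozygous substitution will give one clean peak in SEG/PAS and a different clean peak in Spret/EiJ, on both strands.

Could PCR or sequencing errors add false differences over 140 kb? They would be a real concern if I were sequencing individual clones, but direct sequencing reads the whole population of product molecules. Even 10 ng of mouse DNA supplies roughly 3,000 copies of each target, so a polymerase error in the very first cycle ends up in well under 0.1% of the product, far too little to see in a trace. To pass as a homozygous change it would have to dominate the product, which is not realistic with ordinary genomic DNA input. The software will make some miscalls, especially near read ends and dye blobs, but these depend on read position and direction. Comparing forward and reverse reads and inspecting each trace, as already planned, will remove them.

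Substitutions that the two lines share relative to musculus will be numerous, but they drop out of this pairwise comparison.

The SEG/PAS versus Spret/EiJ table will therefore show five single-base differences, each homozygous, supported by both reads and changing an amino acid on translation. There will be no synonymous differences, nonsense changes or indels between the lines, and the remaining exon sequence will match.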